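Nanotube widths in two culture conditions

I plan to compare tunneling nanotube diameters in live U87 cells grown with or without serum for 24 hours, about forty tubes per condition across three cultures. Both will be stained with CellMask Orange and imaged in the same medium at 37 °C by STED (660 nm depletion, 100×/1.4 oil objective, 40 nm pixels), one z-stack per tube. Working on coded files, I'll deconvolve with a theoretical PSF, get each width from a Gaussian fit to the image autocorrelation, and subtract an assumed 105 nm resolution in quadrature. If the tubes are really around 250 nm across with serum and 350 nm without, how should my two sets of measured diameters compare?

Let's first ask whether the assumed resolution could mislead us. STED resolution depends on the dye, wavelength and depletion power, so 105 nm may be wrong, especially after deconvolution. But CellMask Orange suits 660 nm depletion, and both groups share the optics. If the effective resolution were 150 nm, simple quadrature would give us roughly 272 and 366 nm. If deconvolution removed all blur and we subtracted anyway, we would get roughly 227 and 334 nm. Neither comes close to erasing the difference.

Next, what width are we fitting? A membrane stain outlines a hollow tube, whose profile isn't Gaussian, and autocorrelation broadens even a Gaussian by √2, which our conversion needs to include. These affect absolute diameter, but mainly as a shared scale factor. Both sizes are well above the resolution and span about six and nine pixels, so the fitted width should still grow with the tube.

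We should therefore measure clearly wider tubes without serum, by roughly 1.4-fold, or about 100 nm with the width conversion calibrated. The ordering and approximate ratio will be more reliable than the absolute diameters.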